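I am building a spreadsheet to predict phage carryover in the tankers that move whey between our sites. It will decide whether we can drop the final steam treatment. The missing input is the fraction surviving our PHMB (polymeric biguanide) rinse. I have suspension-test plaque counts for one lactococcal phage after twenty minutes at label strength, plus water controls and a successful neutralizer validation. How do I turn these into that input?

The usual approach divides treated titer by control titer, but that could make your tankers look much cleaner than they are. PHMB can gather infectious phages into clumps that each yield a single plaque. Groups of ten would make your survival input ten times too low. Your validation does not cover this, since it never exposed phage to working sanitizer.

Establish whether the titer holds together across times and dilutions before modeling anything.

1. Set up three independent trials with at least 10⁷ plaque-forming units (PFU) per mL in 1% whey. Include water and several strengths, yours among them.
2. Withdraw samples before addition and after 2, 10, 20 and 30 minutes. Quench each at once by 50-fold dilution in neutralizer, and handle them all alike.
3. Plate the whole tenfold series, going beyond where you expect plaques to end, because dilution may release clumped phage.
4. Give every dilution its own titer: plaques × 50 ÷ (mL plated × dilution).
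5. Look for counts that fail to drop tenfold. Of N plaques on adjacent, equal-volume plates, about N/11 belong on the weaker, with standard deviation 0.29√N.
6. Look for titers that fall and then climb by more than the water control varies.

If either warning recurs, enter "not quantifiable, aggregation suspected" and keep the steam. Do not average the conflict away. The highest well-supported titer at twenty minutes or later is minimum survival, so any carryover predicted from it is a best case.

If neither appears, enter the ratio as the fraction of PFU remaining. Stable clumps could still be hiding survivors. The evidence is limited and provides no correction factor or validated dispersal treatment, so request electron micrographs of treated and untreated phage. Empty heads and broken tails show destruction, while intact clusters suggest aggregation. Repeat with several isolates before dropping steam, since relatives can differ by several logs.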